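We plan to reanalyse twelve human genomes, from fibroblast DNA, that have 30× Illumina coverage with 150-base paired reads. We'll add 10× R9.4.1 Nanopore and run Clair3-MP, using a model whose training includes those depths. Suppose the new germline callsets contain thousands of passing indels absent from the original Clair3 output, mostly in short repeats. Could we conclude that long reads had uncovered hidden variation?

Best answer: You would be treating a change in output as an improvement, after adding a less reliable input to an already dependable one. Whenever that is done, the new findings include whatever mistakes the added input brings. If the original method missed little, those mistakes can outnumber the discoveries.

Short repeats, especially homopolymers, are where R9.4.1 reads most often get lengths wrong. At 10×, they offer weakly supported candidates and competing alleles that blur the Illumina signal. Your supposed result is therefore just what declining accuracy could look like. Some of the indels may be real, but you could be reporting sequencing errors as biology, while also losing correct calls.

So no, the count wouldn't establish that. Joint calling with 30× Illumina and 10× Nanopore can make about three times as many errors as Illumina alone, especially among indels, despite matched training. The benefits are expected with Illumina under about 15×, or for SNPs and duplicated regions with Nanopore around 30×.

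Groups have had mixed outcomes, so find out which applies to you. Take a truth sample left out of training, match your depths, and run each platform alone and both jointly. Score SNPs and indels separately, genome-wide and in homopolymers, tandem repeats and duplications. Calculate (1 − joint F1)/(1 − baseline F1), using the better single platform as baseline. Unless that is below one for repeat indels, retain your original calls.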